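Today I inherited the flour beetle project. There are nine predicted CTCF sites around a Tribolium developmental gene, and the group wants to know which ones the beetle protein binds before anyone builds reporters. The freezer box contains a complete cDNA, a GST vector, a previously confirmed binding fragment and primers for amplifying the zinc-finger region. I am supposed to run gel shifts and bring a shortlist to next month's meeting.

Those primers would be the quick route, but what would I make of an unshifted probe? With Drosophila CTCF, the finger domain can overlook sites that the complete protein binds. If the beetle version behaves similarly, I would discard good candidates without noticing. I cannot assume it does, since even the fly evidence is qualitative. Making both constructs will let me see for myself.

So my first job is to put the whole reading frame into the GST vector. Its length worries me less knowing that the fly fusion, around 120 kDa, comes out of E. coli active. I will calculate the beetle fusion's mass and check the preparation on a protein gel. If it is degraded, I will induce at a lower temperature.

Equal weights would give me more molecules of the short construct, so I will match picomoles, which are nanograms divided by kDa.

I can borrow the fly conditions to begin with. That means labelled probes of 150–250 bp and 0.2 µg of full-length protein, left together for 15 minutes at room temperature. My buffer will be pH 7.4 PBS supplemented with 1 mM zinc chloride, 5 mM magnesium chloride, 1 mM DTT, 10% glycerol, 0.1% NP-40 and 200 ng/µl poly(dI-dC). I need three hours at 4°C for a 3.5% native polyacrylamide gel in TAE at 12 V/cm, with room for GST alone, the confirmed fragment and unrelated DNA.

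I should fix my scoring now. If only the long protein shifts a probe and the controls behave, it makes the shortlist, and I can mutate the motif if I am uneasy. I will cross a site off only after it resists a full-length titration that moves the confirmed fragment. The fingers alone cannot eliminate anything.

At the meeting I must say that binding inside beetle cells still needs chromatin immunoprecipitation.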